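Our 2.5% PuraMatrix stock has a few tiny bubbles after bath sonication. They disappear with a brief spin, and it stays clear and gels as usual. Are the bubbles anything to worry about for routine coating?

No, they're nothing to worry about. Tiny bubbles are easily trapped in a stock that viscous, and a brief spin is the usual way to remove them. Since yours stays clear and gels normally, carry on coating as usual.

Just spin before pipetting, because trapped air can throw off the volume or leave small bare spots. Reverse pipetting slowly, with the tip below the surface, helps avoid introducing new bubbles as you dispense.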